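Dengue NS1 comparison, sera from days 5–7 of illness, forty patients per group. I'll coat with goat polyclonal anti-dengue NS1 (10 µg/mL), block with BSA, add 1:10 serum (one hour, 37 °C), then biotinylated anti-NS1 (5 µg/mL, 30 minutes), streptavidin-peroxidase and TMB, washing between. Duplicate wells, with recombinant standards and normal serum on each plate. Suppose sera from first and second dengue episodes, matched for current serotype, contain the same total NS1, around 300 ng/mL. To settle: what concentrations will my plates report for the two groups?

Let's start with what the sandwich needs: NS1 with enough exposed surface to bind both antibodies. Our recombinant standard has that, but patient NS1 arrives with whatever antibody the patient has made.

By days 5–7 of a first infection, anti-NS1 IgG is usually scarce, although IgM is appearing. In a second infection, memory cells have already produced abundant IgG, much of which cross-reacts with NS1 from other serotypes. Matching the current serotype leaves that difference intact.

Is there enough to matter? Our 300 ng/mL is roughly 6 nM NS1 monomer. Even 10 µg/mL of specific IgG, about a thousandth of total serum IgG, is roughly 70 nM, so we can easily have enough to coat the antigen.

Could the procedure uncover it? Polyclonal capture helps, but the patient's response is also polyclonal and covers many of the same surfaces. Diluting tenfold preserves the antibody excess, and high-avidity complexes can survive an hour at 37 °C. Uncaptured complexes wash away, while captured ones may still block the detector. Standards and normal serum will look fine throughout.

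We should therefore expect first-episode sera to read near 300 ng/mL, or somewhat lower where antibodies are emerging, and second-episode sera to read far lower, with many possibly below detection. The exact values depend on each patient's antibodies. To compare total NS1, we should run each serum with and without immune-complex dissociation, such as acid treatment followed by neutralisation, treating the standards identically. We can validate that step by preincubating 300 ng/mL NS1 in antigen-negative immune and nonimmune sera and checking that treatment restores equal recovery.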